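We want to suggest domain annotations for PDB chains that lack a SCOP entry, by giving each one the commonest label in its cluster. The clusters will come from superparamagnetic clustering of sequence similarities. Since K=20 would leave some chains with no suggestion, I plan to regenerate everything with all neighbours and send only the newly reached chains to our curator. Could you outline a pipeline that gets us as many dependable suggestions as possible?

Extend your coverage through successive values of K, holding earlier assignments fixed, and transfer labels from those clusters.

Your suggestions can only be as good as the memberships behind them. With PDB sequences, regenerating at all neighbours reaches just a few percent more chains than K=20 while increasing SCOP errors by over a third. Most of the increase lands on previously clustered chains, which your curator would never see. The chains she would receive are correctly labelled about nine times out of ten.

Here is the pipeline I would use.

1. Prepare distances as d = −1/log10(E), leaving out any pair whose E-value exceeds 0.1.
2. Cluster the mutual-neighbour graph at K=2. Take the temperature from 0.0001 up to 2 in 0.01 steps, with 20 spin states and 200 iterations per step, each step continuing from the last. Neighbours are linked if their spin correlation passes 0.5.
3. Record the leaves, which are clusters that melt with no split into two or more subclusters of at least three chains. Freeze these assignments.
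4. Reduce each leaf to the chain with the minimum summed distance to its other members, keeping a record of the chains it represents.
5. Cluster the representatives and all unassigned chains at K=6. Treat the new leaves likewise, and continue through 20, 64 and all neighbours.
6. Restore the full memberships. Count how many clusters each known family is spread across, and merge leaves where needed. A leaf may be a fragment, which majority-label scoring won't expose.
7. Give unlabelled chains their cluster's majority SCOP label, leaving clusters with no labelled member unannotated.

Against fixed K=20, expect clustering coverage to rise by roughly 5–10% and the error rate to fall by about a sixth to a third. Generate the suggestions from these clusters, and have your curator sample chains from every stage.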